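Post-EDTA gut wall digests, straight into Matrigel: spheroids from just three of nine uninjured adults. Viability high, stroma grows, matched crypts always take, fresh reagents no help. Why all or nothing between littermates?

My best bet is the direct embedding. Assuming this is mouse small intestine, these digests start unreliably when mixed into gel, so identical littermates can differ by chance. Letting the cells attach first should make most or all animals productive, possibly because spreading mimics injury and wakes quiescent cells. Viability mostly reports on stroma here, and crypts don't need this step.

Set 150 to 200 µl Matrigel per well of a 24-well plate. Add the washed digest in about 250 µl liquid EGF/Noggin/R-spondin medium and leave for an hour at 37°C. Gently remove the liquid, cover with 100 to 150 µl Matrigel, let it set, and add the same medium with 10 µM Y-27632. After 48 hours, switch to basal medium without growth factors, feeding every other day. Expect clear cysts around day six, and passage into ordinary domes. Split your next few digests between this and direct embedding, with Y-27632 in both, to confirm the benefit in your hands.

If animals still fail, check that cells attached, then look for loss of epithelial clumps through overdigestion or straining. Standardise segment, EDTA timing and shaking, inspect the stripped wall, and count EpCAM-positive cells. Leftover crypts also form cysts under stromal Wnt and prostaglandin, so confirm that yours keep growing without stroma or growth factors.

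For persistent variation, process lengthwise halves independently. Consistent agreement implicates the animal, so compare cages and check histology for injury or infection. Disagreement implicates handling or chance. Pooling animals or using injured tissue is a last resort, and founders after injury may differ.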